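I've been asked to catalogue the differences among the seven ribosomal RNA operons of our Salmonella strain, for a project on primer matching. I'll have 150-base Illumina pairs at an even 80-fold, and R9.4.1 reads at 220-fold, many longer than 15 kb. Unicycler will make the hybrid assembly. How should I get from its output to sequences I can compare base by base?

Collapsed operons are the obvious fear, but reads of 15 kb will span each copy along with its flanks.

What gives me pause is that my question concerns the very places where my most accurate evidence is ambiguous. A cleanup based on that evidence can look excellent overall while leaving those places untouched. A rougher method that does reach them may be worth its damage, so long as something later can undo it.

A short read from inside one operon often fits the others too. That is probably why Unicycler's errors cluster in repeats, and I could end up cataloguing them as real differences between copies. Long reads are anchored to the right copy, and their typical mistakes, homopolymer indels, are generally easy to polish out in unique sequence, though inside the operons some may survive and short-read polishing may add errors of its own.

So I'll run medaka before NextPolish, however good the draft looks. That means one medaka pass with the model matched to our basecaller, then four NextPolish passes. Across the genome I expect thousands of errors after medaka and about six at the end, where NextPolish alone would leave several dozen. I'll extract the operons only from the final assembly, and confirm their differences against both read sets.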